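In a susceptible laboratory strain of E. coli, two hours of either gentamicin or amoxicillin shifts some cells' Raman spectra one way and others the opposite way, while some stay unchanged. Averaging therefore understates the response: opposite shifts offset each other, and unchanged cells dilute the rest. Roughly half the cells look unchanged near the minimum inhibitory concentration (MIC), the lowest dose that stops growth. Whether averaging causes wrong susceptibility calls isn't established.

Before averaging, treat a known susceptible strain near and above its MIC. Measure about 50 cells per dose, and 50 untreated cells of the same strain and day. Remove glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract the control mean from each spectrum. Plot treated and control cells on the first two principal components, without pooling doses or days.

If treated cells spread beyond the controls on one side and leave a clear mean, try averaging or a simple threshold first. If nothing shifts, check signal quality and confirm drug activity by plating. If they spread on opposite sides, keep cells separate and try this workable recipe, which isn't known to beat averaging.

1. For each drug, build a library of control-subtracted spectra from susceptible cells, using 532 nm excitation and 15 seconds per cell. Label untreated cells "no effect" and those at inhibitory doses "effect".

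2. Train a support vector machine on the full spectra, using a radial kernel. In this strain, it outperforms a linear one by an unknown margin, possibly because a flat boundary cannot isolate both tails.

3. Classify each new treated cell and take a majority vote. Use five treated cells and five controls for gentamicin or ciprofloxacin, and eleven of each for amoxicillin.

4. Repeat across doubling doses. In the training strain, votes flip around the MIC and are nearly always right except just below it. Two resistant E. coli strains outside the library vote "no effect", although one flips at very high gentamicin doses. MIC accuracy across strains isn't established, so verify it against a growth test.

Those resistant strains show no clear shift far below their MICs. Ciprofloxacin shifts the susceptible strain's cells only one way, though unchanged cells still dilute the mean near the MIC. Averaging many cells is appropriate for showing this strain's response to either ciprofloxacin or gentamicin at eight times the MIC, where the mean stays clear.

For other strains, related bacteria, related drugs or different exposure times, plot the single-cell scores first. If both tails appear, compare voting with averaging on held-out days, including resistant strains, and use whichever calls susceptibility more accurately.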